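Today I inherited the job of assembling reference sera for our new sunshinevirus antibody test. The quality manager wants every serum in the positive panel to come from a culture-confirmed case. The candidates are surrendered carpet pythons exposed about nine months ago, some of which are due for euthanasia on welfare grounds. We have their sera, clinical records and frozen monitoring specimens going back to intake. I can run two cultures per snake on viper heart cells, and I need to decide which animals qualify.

The usual way to confirm a neurological infection is to culture the brain, but here that could leave me with an empty panel. After months of sunshinevirus infection, brain lesions are common and recovery from brain is poor. Lung is no safer a choice, whatever inclusions it shows. I would be rejecting good sera because I had sampled the wrong places.

These snakes shed for months, which lets me choose among many specimens. I will therefore start by finding every archived oral-cloacal swab. Living animals will also get a combined swab into buffered saline each week, with a portion frozen, and those near euthanasia will be swabbed several times.

Next I will rank each snake's swabs by qPCR and assign its first culture to the highest load. This is where I gain most. I cannot simply take the latest tube, since loads vary and are generally lower beyond about seven months. Nor is there a known load that guarantees growth.

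Swabs are dirty, so I will vortex, clarify and filter the fluid through 0.45 µm, then use medium containing antibacterials and antifungals. For snakes that reach necropsy, the second culture will be liver and kidney, homogenised together and clarified. Brain and lung will go into fixative, and spare fluid and tissue into the freezer.

I will passage roughly weekly and accept a case when syncytia appear, supernatant qPCR confirms the virus, and controls from uninfected animals stay negative. Two failures mean requesting another high-load swab culture. Meanwhile that snake stays unconfirmed and must not enter the negative panel. If it has only occasional weak swabs and negative blood PCR, I will consider contamination from a cage-mate and retest, since blood can lag by weeks.

Support for this specimen ranking is thin, so I will record the source and date of every isolate and pair it with the nearest serum.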